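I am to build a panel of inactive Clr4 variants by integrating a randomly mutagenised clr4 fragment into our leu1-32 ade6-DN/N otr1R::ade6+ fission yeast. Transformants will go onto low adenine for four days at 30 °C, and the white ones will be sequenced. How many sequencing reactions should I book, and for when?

That count rests on an assumed appearance for zero activity. When a readout lies several steps downstream of an enzyme, strain background can change what zero looks like, and unrelated faults can look more extreme.

White would be a fair description of a null with ade6-m210. With our ade6-DN/N, even clr4∆ can stay distinctly pink. I could discard the dead variants and spend the budget on whites with incidental changes affecting pigment synthesis or, for reasons nobody knows, chaperones or transcription.

Reports disagree, so I'll reserve the first four days for plating the parent and a same-allele clr4∆ on our medium. If the deletion is pink, I'll collect transformants of that shade, giving no preference to whiter ones. I'll allow four more days to restreak beside both controls, then book sequencing for the number that still match clr4∆.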